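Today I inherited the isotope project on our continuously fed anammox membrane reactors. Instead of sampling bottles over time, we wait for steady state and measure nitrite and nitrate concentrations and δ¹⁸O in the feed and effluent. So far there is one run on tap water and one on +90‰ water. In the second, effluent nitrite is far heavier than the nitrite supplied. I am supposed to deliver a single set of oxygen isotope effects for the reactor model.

I should add intermediate waters and fit each run independently before merging them. That heavy effluent nitrite means exchange with water competes with turnover. Steady state offers no protection: if I describe exchange imperfectly, the label amplifies the mistake and the isotope effects compensate. Solving both existing runs together would bury it in a compromise.

I'll aim for tap water, +25, +55 and +90‰, three runs each, with the same sludge represented at every level. My balances need flow, reactions and the exchange term k(δwater + εeq − δnitrite), holding εeq at its abiotic value.

One steady state cannot determine every parameter, so I'll also sample the transient after a nitrite pulse and check which posteriors actually move from their priors.

Then I'll graph all estimates against water δ¹⁸O. That includes the lumped nitrate effect, E ≈ ⅔δnitrite + ⅓δwater − δnew nitrate, since being better constrained doesn't make it unbiased. Flat plots permit merging. Slopes mean trying several shared, fixed k values and carrying any leftover drift into the reactor model as uncertainty. A slope alone won't prove that exchange caused it.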